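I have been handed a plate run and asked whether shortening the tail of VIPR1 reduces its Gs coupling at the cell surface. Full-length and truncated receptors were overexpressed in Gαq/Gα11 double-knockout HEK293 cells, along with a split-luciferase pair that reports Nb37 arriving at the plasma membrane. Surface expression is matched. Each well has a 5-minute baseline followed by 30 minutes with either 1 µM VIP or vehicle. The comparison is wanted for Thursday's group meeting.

Can I read this recruitment as Gs? Nb37 also reports a Gq/11-dependent signal when a receptor activates both families, as VIPR1 does at the plasma membrane. In ordinary HEK293 cells, that would inflate the early response, and I would need a run with the Gq/11 inhibitor YM-254890 at 1 µM, added 30 minutes beforehand and left in.

These cells lack both Gαq and Gα11, however. That contribution cannot arise, and the inhibitor would have nothing to block. The existing plates will answer the question.

I will divide every well's luminescence by its own mean baseline. For each receptor, I will then subtract the mean normalized vehicle trace from the mean normalized VIP trace. I should overlay the resulting curves before integrating, since truncation might change how long the response lasts as well as its height.

Then I will compare areas over the same 30 minutes and present them on Thursday as Gs coupling. With surface expression matched, a reproducibly smaller area would indicate that the truncation reduces it.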